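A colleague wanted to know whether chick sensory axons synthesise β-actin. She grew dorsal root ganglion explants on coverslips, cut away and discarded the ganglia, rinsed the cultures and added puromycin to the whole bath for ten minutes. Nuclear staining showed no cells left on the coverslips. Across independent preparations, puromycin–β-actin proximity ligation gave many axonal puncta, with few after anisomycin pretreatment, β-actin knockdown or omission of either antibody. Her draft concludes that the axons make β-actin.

Compare puncta per tubulin-positive area with the anisomycin background, treating each preparation as one replicate. That ordinary comparison answers her question, and bath labelling is appropriate.

The origin of axonal puncta becomes doubtful when cell bodies receive puromycin while still connected to their axons. Labelled protein could then travel hundreds of micrometres in a short pulse, and a bath-applied inhibitor would suppress both sources together. Such cultures need puromycin confined to the axons and crossover checked in each direction.

Here, the ganglia were discarded before puromycin was added. Anything they had exported earlier was made without the label, and no cell bodies remained to supply more. There is therefore no reason to add microfluidic chambers or a soma-only pulse.

Her other controls cover the usual concerns. Anisomycin shows that the signal requires translation, while knockdown and antibody omission support its specificity. She should avoid treating each punctum as the exact position of a ribosome, because labelled chains are released and can move. Her conclusion that these axons make β-actin can go forward as written.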